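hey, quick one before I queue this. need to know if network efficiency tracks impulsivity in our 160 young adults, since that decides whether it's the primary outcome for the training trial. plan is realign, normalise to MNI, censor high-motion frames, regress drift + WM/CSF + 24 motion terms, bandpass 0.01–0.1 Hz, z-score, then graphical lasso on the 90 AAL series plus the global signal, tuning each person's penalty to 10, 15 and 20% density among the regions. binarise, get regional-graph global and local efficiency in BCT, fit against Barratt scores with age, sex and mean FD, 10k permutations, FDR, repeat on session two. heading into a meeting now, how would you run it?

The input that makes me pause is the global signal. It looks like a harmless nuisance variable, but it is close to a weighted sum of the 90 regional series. The plan treats adding that sum as equivalent to removing it. That is reasonable for unpenalised partial correlations, but reaching 10–20% density takes a penalty, which also acts on the global node's edges. I would want to know whether any correction remains, because head movement produces widespread signal changes and may well track Barratt scores.

Theory takes me only as far as that doubt. The rest has been observed experimentally with graphical lasso: sparse graphs stay sensitive to motion despite censoring and 24 motion terms, and adding the global series makes essentially no difference. Regressing it out before fitting does help. This rests on limited data, and shrinkage is only a possible explanation. Still, simply keeping or dropping the node would risk choosing a trial outcome that partly measures fidgeting. That could survive FDR, recur in session two and escape a linear FD adjustment.

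I would regress each regional series on the global signal, z-score the residuals and fit the lasso to those 90 series at the same densities. Since this step can alter real individual differences too, I would run an unregressed version alongside, and compare how efficiency relates to mean FD and impulsivity in both before naming the primary outcome.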